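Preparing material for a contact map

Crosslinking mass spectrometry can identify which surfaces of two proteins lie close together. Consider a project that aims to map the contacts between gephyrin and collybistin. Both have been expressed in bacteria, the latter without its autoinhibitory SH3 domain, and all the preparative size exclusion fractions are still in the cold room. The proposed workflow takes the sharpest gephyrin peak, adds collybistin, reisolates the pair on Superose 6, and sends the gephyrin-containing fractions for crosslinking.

The map depends on which gephyrin fractions are pooled. A sharp peak at an apparent 315 kDa contains trimers, which in plain buffer part from collybistin on the column despite the SH3 deletion. The submitted sample would be essentially gephyrin alone, and its lack of crosslinks to collybistin would say nothing about the interface.

Instead, pool the higher oligomers near 1.2 MDa, which are easily mistaken for waste. They assemble without lipid, although brain lipids increase the yield and also allow trimers to assemble. For the most material, dissolve Folch fraction I in buffer containing 1% dodecyl maltoside, then combine higher oligomers, collybistin and lipid at roughly 17 µM each. After 30 minutes on ice, centrifuge and separate with 0.01% detergent in the running buffer. Collect the void, and exchange out any Tris before using an amine-reactive crosslinker.

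Few conditions have been explored, so first confirm both proteins on a gel and compare each alone with micelles. The apparent size, above 5 MDa, must not be used to assign subunit numbers in a model.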